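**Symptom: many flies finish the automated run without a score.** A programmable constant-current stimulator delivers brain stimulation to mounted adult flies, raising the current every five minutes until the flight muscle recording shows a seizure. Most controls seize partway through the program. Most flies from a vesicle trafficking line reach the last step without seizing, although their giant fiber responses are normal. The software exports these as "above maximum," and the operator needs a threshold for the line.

Such records arise either when the current is too weak or when the early, ineffective trains suppress later seizures. That protection can apparently outlast five-minute rests and differ between genotypes, so "above maximum" need not mean a high threshold.

**Remedy**

1. Find the current at which responders typically seize.
2. Copy the program and delete the early steps, so that it begins comfortably above that current. Keep the maximum, pulse settings, and rests unchanged.
3. Randomly assign fresh flies from the line and its matched control to the two programs.
4. Compare the genotypes' seizing fractions within each program using Fisher's exact test.

Fixed thresholds predict that a genotype will seize equally often under both programs. Treat non-responders as censored only if this holds. Resistance under both supports lower susceptibility, while resistance that vanishes with the shortened program suggests an effect of earlier trains. To exclude time spent mounted, delay the shortened program in another group by the time the deleted steps took.

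The evidence is limited and comes from voltage steps, so let this check decide for your instrument.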